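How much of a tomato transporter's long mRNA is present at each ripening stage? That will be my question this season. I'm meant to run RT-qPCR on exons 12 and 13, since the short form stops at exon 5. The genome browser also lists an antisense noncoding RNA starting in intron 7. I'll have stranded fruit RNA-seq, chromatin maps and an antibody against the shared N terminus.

That start in intron 7 needs a look before I order primers. At Trdn in mouse heart, a separate sense RNA begins beside an internal antisense promoter and splices onto the long isoform's tail. That is one locus in an animal, so I can't assume tomato does it. If it does, though, exons 12 and 13 would give an identical product from both RNAs, and a clean melt curve wouldn't warn me.

I'll confirm where the short form ends and pin down the promoter with accessibility, H3K4me3 and H3K27ac. Then I'll go through the sense reads at each stage, looking for an unlisted exon that joins exon 8 or later but has no junction from earlier exons.

Finding one would send me to a western blot, and then to trying primers in exons 7 and 8. I'd have to validate them by comparing a sample containing the long protein with one containing the internal RNA but lacking that protein.

If coverage is good and no such exon appears, I'll keep exons 12 and 13.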